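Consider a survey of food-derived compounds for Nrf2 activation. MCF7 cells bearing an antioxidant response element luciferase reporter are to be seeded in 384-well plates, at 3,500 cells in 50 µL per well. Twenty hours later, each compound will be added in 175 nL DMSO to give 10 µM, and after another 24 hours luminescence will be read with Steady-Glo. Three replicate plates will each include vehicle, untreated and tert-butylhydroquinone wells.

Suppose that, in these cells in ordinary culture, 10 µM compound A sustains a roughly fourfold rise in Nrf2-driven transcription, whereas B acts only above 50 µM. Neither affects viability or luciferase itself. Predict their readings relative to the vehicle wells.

Compound and vehicle wells share the same cells, medium, incubation and detection reagent, as well as the same amount of DMSO. A solvent effect that simply scaled the light output would therefore cancel in their ratio. Cancellation could fail, however, if DMSO injured the cells enough to limit induction, or raised basal Nrf2 activity enough to compress the fold change.

Adding 175 nL to 50 µL gives about 0.35% DMSO. MCF7 cells generally tolerate this well for 24 hours, with appreciable trouble more typical at roughly 1% and above. Concealing a fourfold response would require severe suppression, which is implausible at this level. Comparing vehicle with untreated wells would reveal a baseline shift, while tert-butylhydroquinone would confirm that the reporter remains inducible.

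The remaining question is whether light output tracks transcription in this format. A seeding density of 3,500 cells per well is ordinary for 384-well plates, and firefly luciferase turns over within hours, so a sustained increase has time to approach its new steady level by 24 hours. Since neither compound affects viability or the enzyme, little else should separate treated wells from vehicle wells.

Compound A should read roughly four times the vehicle signal. Compound B, present at no more than a fifth of the concentration it needs, should read about the same as vehicle and will correctly score as inactive at 10 µM.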